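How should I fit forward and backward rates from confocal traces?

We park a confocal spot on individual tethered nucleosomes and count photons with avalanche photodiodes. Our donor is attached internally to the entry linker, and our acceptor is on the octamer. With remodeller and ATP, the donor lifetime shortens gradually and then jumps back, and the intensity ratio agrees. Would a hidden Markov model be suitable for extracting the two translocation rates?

A model would return rates even if those transitions were not translocation. Lifetime detection and swapping the dyes still leave a fluorophore being pulled into the core, where it may obstruct sliding and trigger slippage.

Before fitting, do a native-gel sliding assay with your exact construct and matched unlabelled and exit-labelled nucleosomes, keeping linkers and conditions equal. Compare product mobility and fraction shifted (product intensity divided by total nucleosome intensity). If yours underperforms, your backward rate may describe dye-induced failures. Switch to an exit label and keep plenty of entry linker.

Also collect nucleosome-only, enzyme-only and enzyme-plus-non-hydrolysable-analogue traces. Mere binding can yield roughly half the FRET increase and reset just as frequently. Within one octamer labelling class, after removing blinking and bleaching, ask what ATP adds to peak height and reset frequency.

Your dye may be harmless. Reports are mixed, and the obstruction evidence concerns a single enzyme and internal site, which is why you need your own gel. Normal sliding plus ATP-dependent jumps would leave reversal or passage beyond the acceptor worth modelling.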